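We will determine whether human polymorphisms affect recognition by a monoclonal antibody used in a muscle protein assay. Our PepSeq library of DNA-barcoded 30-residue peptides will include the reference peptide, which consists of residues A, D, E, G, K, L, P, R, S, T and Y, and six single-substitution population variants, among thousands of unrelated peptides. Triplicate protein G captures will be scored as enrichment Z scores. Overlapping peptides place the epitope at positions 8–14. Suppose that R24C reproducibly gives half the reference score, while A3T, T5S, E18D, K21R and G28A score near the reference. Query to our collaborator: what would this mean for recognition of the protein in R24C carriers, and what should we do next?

Position 24 lies ten residues beyond the mapped epitope, so I want to know how a change there could halve the score. Reproducibility argues against a chance capture, and the unaffected variants at 3, 5, 18, 21 and 28 suggest that the flanks are generally tolerant. A distant contact or altered helix remains possible, particularly as E18D and K21R preserve charge and do not test the loss of an arginine. Still, overlapping peptides point to 8–14 as the main recognition site, and that sequence is intact.

The composition offers a simpler explanation. The reference contains no cysteine, and none of the other five substitutions introduces one. R24C is therefore the only member of this series with a free thiol. In a pool of thousands of peptides, it could form disulfides with other library members or with proteins in the capture, or acquire adducts that alter accessibility or recovery. Such chemistry could repeat faithfully in all three captures, and the other variants provide no control for it. In the muscle protein, that cysteine may have an entirely different environment.

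I also cannot translate half the Z score into half the affinity. The score depends on representation in the library and on the spread of the comparison peptides, so a difference in conjugate yield could contribute. Protein G capture of the antibody itself is shared across the pool and would not single out this variant.

What I need is to separate losing arginine from gaining a reactive thiol, without the barcode or pool. Serine provides a close substitute lacking that chemistry, and capping the cysteine tests it directly.

I would tell our collaborator that this does not show impaired recognition in carriers. I think a cysteine-related artifact of the peptide format is more likely, although unproven. Next, we should compare purified reference, R24S and reduced, alkylated R24C peptides at matched concentrations in a solution competition assay, leaving the interpretation of carriers' results unchanged meanwhile.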